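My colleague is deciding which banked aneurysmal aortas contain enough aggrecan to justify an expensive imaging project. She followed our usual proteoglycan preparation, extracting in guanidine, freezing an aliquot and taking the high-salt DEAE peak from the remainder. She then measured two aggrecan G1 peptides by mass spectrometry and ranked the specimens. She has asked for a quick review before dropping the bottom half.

Rank them again using G1 in the frozen, unfractionated aliquots. Cleaved G1 without glycosaminoglycan chains elutes before the high-salt peak, so she risks rejecting specimens rich in cleaved aggrecan. Overall proteoglycan enrichment is only around threefold, and she should expect the loss to outweigh it, leaving G1 weaker after purification. Whole-protein totals could mask this because G3, at the opposite end, tends to gain. The size of the loss is poorly established, so she should digest both preparations identically, inject equal amounts and compare each domain separately before excluding anything.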